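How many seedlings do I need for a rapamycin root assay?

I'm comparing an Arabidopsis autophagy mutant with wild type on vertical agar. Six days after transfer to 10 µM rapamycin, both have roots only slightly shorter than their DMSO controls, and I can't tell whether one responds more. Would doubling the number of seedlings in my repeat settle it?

Change when you measure first. Rapamycin's effect on plates can wear off within two days, possibly through precipitation, so your measurement may be diluted by four days of normal growth.

Dot each tip's position at transfer and every 24 hours. Divide each day's mean new growth on rapamycin by the same genotype's mean new growth on DMSO that day. Compare genotypes over the same early days, before those ratios drift back towards 1.

Evidence for the fading is sparse, so plot your ratios. If inhibition stays steady, an endpoint is fine.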